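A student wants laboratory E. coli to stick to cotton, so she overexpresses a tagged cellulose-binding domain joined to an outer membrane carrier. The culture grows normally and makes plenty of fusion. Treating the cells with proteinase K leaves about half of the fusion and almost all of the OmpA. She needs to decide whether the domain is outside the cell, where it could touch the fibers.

**1. Most people would first take the surviving OmpA as proof of intact cells and call the domain half exposed. Why is that unsafe?**

An awkward fusion can destabilize the envelope and admit protease. OmpA can miss this damage, perhaps because anchoring makes it less accessible. Soluble periplasmic proteins may meanwhile drop by nearly half, enough to explain her whole signal. Abundant expression says nothing about location.

**2. What should she measure and calculate?**

She should divide each induced culture, mock-treat one portion, and digest the other with 100 µg/ml proteinase K for 30 minutes at 37 °C. After stopping with PMSF, she should blot for the fusion, OmpA and, most importantly, a soluble periplasmic marker such as SurA. All three must come from the same samples, because an empty-vector culture cannot show harm done by the fusion.

Treated signal divided by mock signal gives F for the fusion and S for the marker. When they agree within replicate variation, exposure has not been demonstrated. When F is clearly below S, exposure is supported, and its extent is roughly 1 − F/S. This unvalidated formula assumes equal loss of marker and internal fusion. With a low S, she should keep her conclusion qualitative and try weaker induction or a 60-minute digestion on ice.

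**3. What else does she need before concluding?**

She should immunostain unpermeabilized cells beside displayed and periplasmic controls, remembering that a hidden epitope can give a negative result. She should also look for elongation by phase contrast, since normal growth can conceal stress. A protease-resistant domain would make her underestimate exposure, and any released domain must be sought in the medium. Evidence on the size of background loss is narrow and semi-quantitative, so she must use her own marker values.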